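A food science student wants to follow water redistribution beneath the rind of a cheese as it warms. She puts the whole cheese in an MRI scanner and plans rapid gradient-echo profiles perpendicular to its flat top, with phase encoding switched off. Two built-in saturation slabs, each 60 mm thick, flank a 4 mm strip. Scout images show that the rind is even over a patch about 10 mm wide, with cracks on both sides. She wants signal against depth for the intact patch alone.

**Question 1. Will her profiles contain only the strip shown on the screen?**

She cannot assume so. Saturation fades over a distance that scales roughly as slab thickness divided by the pulse's time-bandwidth product. Thick slabs therefore have soft edges, and the surviving strip can be several times wider than the gap. Because nothing encodes position across the strip, any signal from the cracked regions is added to the intact patch at each depth.

**Question 2. How should she choose the slab positions?**

She should measure the strip on her own scanner and sample. A +4 mm gap yields around 7–9 mm on some systems, whereas others require overlap to match that. Those rough widths come from head imaging and may not transfer to cheese.

For thickness T and signed gap G, the centres belong at ±(T + G)/2. She begins at or just above her intended gap, for example at +5 mm, with centres at ±32.5 mm. Using the experiment's timing, she takes phase-encoded images without saturation and then at decreasing gaps. She proceeds into overlap only while the centre retains enough signal.

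For each gap, she averages about ten cross-strip profiles and records the full width at half maximum (FWHM), the fraction of centre signal retained, and leakage, defined as outside signal over total signal. She evaluates leakage against the intended 4 mm as well as the FWHM, which makes broad strips look deceptively clean. She keeps the narrowest setting with adequate temporal SNR and reports its measured width. Each session, she checks a saturated, phase-encoded image for width, centring and residual fat.

**Question 3. What if she really needs 4 mm?**

Closing the gap further also saturates the strip, so standard slabs realistically stop at about 6–9 mm. Reaching about 4 mm without heavy loss takes pulse programming, with two thin, sharp bands defining the strip and two thick bands suppressing the rest.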